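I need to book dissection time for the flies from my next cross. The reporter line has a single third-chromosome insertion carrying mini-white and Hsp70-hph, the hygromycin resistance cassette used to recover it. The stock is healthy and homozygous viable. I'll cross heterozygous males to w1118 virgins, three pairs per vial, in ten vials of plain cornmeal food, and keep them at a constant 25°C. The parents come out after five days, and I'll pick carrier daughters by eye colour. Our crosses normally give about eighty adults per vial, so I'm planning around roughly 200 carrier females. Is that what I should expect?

Ten vials at eighty adults each give about 800 flies. Half should be female, and a heterozygous father passes a single third-chromosome insertion to half his offspring, giving 200 carrier daughters. The question is whether anything intervenes between inheriting that insertion and being picked at the bench.

The resistance cassette could matter if survival depended on its expression, but the food contains no hygromycin, so carriers and noncarriers face no drug selection. Basal Hsp70 promoter activity at 25°C is unlikely to impose a substantial cost on flies with one copy, especially as the stock is healthy and homozygotes are viable. There is also no stated reason to expect distorted transmission or a skewed sex ratio. Three pairs laying for five days is an ordinary arrangement, and removing the parents then keeps them out of the collection, since offspring take about ten days to emerge.

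Scoring by eye colour depends on the daughters having no other functional white gene. They receive one X from their w1118 mother and the other from their father, so a wild-type paternal X would make them all red-eyed. Mini-white lines are normally maintained in a white mutant background, however, and nothing suggests that this one differs. A mistake would also be obvious from the absence of white-eyed daughters. One copy of mini-white can give pale eyes, but these are usually easy to distinguish from pure white.

Segregation alone gives a standard deviation of about twelve carriers for 800 adults, and ordinary differences in vial productivity will probably add more variation than that. Roughly 200 carrier females is a sound expectation, so book the dissection time on that basis, with emergence spread over five or six days starting around day ten.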